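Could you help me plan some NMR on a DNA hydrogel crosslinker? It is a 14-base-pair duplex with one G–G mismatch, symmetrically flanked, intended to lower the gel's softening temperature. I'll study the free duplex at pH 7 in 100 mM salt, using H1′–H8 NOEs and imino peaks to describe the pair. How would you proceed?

Check for broadening before equating weak NOEs with anti, and don't count every visible imino as bonded. Such mismatches can give broad peaks and two upfield iminos at pH 5.4, probably through Hoogsteen syn–anti/anti–syn exchange, so check whether yours does at pH 7. If so, scan temperatures well below melting and seek a strong syn NOE at short mixing time where H8 is sharpest. Should that prove inconclusive, try replacing one mismatched guanine with N1-methylguanosine and look for a downfield C8. As methylation might dictate syn, carry that geometry over only if your original crosslinker's other iminos are essentially preserved.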